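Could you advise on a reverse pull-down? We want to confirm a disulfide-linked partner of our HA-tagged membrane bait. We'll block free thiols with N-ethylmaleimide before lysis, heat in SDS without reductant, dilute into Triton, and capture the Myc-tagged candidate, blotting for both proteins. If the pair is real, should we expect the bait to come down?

Disulfides forming after lysis are the usual worry, but your thiol block addresses that.

Requiring a reverse result misleads when true cases can lack it, much as counting visible organoids misses progenitors that make tiny clones. Native subunits can precipitate in just one direction, possibly because tags are hidden or partners separate. Findings vary between labs, so native work calls for checking co-migration beside untagged cells, with less detergent if bands are missing.

Those explanations need a folded assembly or a separable contact. Your SDS exposes the tags, while the covalent bond holds the pair together. Expect a real partner to recover the bait. Run the pull-down as planned, with your ordinary negative control, and read it normally.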